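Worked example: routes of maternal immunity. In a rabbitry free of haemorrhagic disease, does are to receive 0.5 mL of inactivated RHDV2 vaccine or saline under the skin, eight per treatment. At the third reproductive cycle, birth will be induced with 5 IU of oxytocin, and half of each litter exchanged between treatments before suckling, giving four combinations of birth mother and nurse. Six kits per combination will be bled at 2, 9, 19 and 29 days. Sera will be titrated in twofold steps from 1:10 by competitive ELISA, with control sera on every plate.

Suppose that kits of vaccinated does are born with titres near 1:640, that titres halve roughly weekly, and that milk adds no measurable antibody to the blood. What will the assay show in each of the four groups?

The obvious reading is that titres will follow the birth mother. Rabbits transfer IgG before birth, mainly through the yolk sac, and here milk adds nothing measurable, so changing the nurse should make no difference.

This pattern could be obscured if antibody fell below the assay's 1:10 limit before sampling ended, making kits of vaccinated does look like controls. Starting from 1:640 and halving weekly, however, the underlying titres would be roughly 1:525 on day 2, 1:260 on day 9, 1:100 on day 19 and 1:35 on day 29. Even the last is nearly two dilution steps above the limit, which would not be reached until about six weeks. The usual uncertainty of one twofold step might bring an occasional kit close to the limit, but would not erase the difference between groups of six.

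The obvious reading therefore holds. Kits born to vaccinated does, whether nursed by vaccinated or saline does, will read about 1:320 to 1:640 on day 2, 1:160 to 1:320 on day 9, 1:80 on day 19 and 1:20 to 1:40 on day 29. Kits born to saline does will remain negative, below 1:10, at all four bleeds with either kind of nurse.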